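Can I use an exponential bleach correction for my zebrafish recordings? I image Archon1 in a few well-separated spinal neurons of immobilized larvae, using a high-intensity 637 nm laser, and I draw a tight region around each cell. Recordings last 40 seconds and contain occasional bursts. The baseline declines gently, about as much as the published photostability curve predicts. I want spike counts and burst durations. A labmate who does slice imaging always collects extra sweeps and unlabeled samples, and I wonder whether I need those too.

Your exponential correction is appropriate, and you do not need to copy your labmate's protocol.

Those controls matter when a lamp or LED illuminates tissue and the signal is averaged over a broad patch. Archon1 is weakly excited in that arrangement, and the average includes everything else that fluoresces. The recording can then fade by several percent in a few seconds, much faster than the indicator's reputation suggests. Background fading may be responsible, although that has not been established.

You are measuring individual neurons under strong red laser light. That is the kind of recording the published photostability describes, and your gentle decline agrees with it. I would process the data in the standard way.

1. Register the frames so that small movements do not carry a neuron out of its region.
2. Average each neuron's pixels and subtract a nearby background region that contains no labeled cells.
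3. Mark the bursts provisionally and leave them out of the baseline fit, along with enough time afterward for the trace to settle.
4. Fit F0(t) = A × exp(−t/τ) + C to the remaining frames. If the decline is too shallow to constrain an exponential, a straight line will do.
5. Calculate ΔF/F = (F − F0) / F0, and look at the quiet intervals to confirm that they lie near zero.
6. Detect spikes with a threshold based on the noise in those intervals. Group them into bursts using a fixed maximum interval between spikes, and measure each burst from its first spike to its last.

Check that spikes near the end still stand clear of the noise, since dividing by a baseline cannot restore lost photons. If they do, report your counts and durations, together with the laser intensity and fitting procedure. You can also keep using the published curve to plan recordings of similar length.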